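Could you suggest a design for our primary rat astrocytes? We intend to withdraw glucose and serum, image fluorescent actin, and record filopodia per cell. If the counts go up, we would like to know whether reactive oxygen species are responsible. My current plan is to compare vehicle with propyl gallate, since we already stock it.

Add a catalase group. In starved U2OS cells, propyl gallate increases filopodia number although the response requires H₂O₂; that effect is not established in astrocytes.

Run fed astrocytes beside starved ones given vehicle, propyl gallate, or catalase. If both agents suppress the rise, carry on with propyl gallate. If catalase alone does, drop propyl gallate as your ROS test and use the enzyme. If neither does, verify that your catalase blocks the effect of added H₂O₂, then examine intracellular ROS before excluding a role for oxidants.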